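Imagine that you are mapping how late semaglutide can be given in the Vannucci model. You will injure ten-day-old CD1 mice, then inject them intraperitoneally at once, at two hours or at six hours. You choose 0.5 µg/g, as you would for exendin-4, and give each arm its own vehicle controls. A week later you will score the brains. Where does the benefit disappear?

You may never see it appear. At that dose even immediate treatment fails to improve scores, and the pups become hypoglycaemic within half an hour and are still low the following day. Anchor your curve with one immediate injection of 0.25 µg/g plus 2 mg/g glucose by mouth, which protects about as well as exendin-4. Give your controls glucose too.

Whether this recipe suits later injections is an open question, so first measure glucose 30 minutes, 2 hours and 24 hours after delayed drug or vehicle. If treated pups run lower, try less drug with more glucose, confirm correction, and then map your window.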